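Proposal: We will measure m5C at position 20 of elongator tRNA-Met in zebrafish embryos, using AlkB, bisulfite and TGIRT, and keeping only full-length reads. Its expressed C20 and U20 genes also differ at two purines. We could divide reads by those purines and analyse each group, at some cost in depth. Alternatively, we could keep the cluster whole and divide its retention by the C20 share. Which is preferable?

Review: Truncated cDNAs often frustrate D-loop analysis, but every read you keep will cover both the site and the distinguishing bases.

The two options differ in whether they trust the target-free part of a pool to register as negative. Where it sometimes registers as positive, arithmetic meant to undo dilution amplifies an error.

That trust is doubtful for U20. A uridine modification, probably acp3U, remains after AlkB and often makes TGIRT reads show C. For illustration, if a quarter of transcripts encode C and a fifth of the others are misread, retention is 15% with no methylation. The second option would turn this into a convincing 60%.

Take the first option, and keep position 20 out of the read assignment, as miscalled U20 reads would otherwise join the C20 group. Add untreated and AlkB-only libraries to measure the miscall rate under your conditions. Claim m5C only if the purine-defined C20 group retains C after bisulfite. If only the U20 group does, state that the retention most likely reflects misincorporation at a modified uridine. Naming it definitely as acp3U would require independent evidence, such as mass spectrometry.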